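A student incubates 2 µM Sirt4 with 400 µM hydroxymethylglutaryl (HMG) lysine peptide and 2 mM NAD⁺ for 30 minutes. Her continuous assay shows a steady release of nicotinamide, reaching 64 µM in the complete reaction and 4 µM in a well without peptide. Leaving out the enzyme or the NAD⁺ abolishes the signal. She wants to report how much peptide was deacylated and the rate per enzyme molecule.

**1. Do her controls establish that 60 µM peptide was deacylated?**

They do not. Nicotinamide departs before the acyl group comes off, and HMG peptide stimulates Sirt4 to hydrolyze NAD⁺ while the lysine stays modified. This happens even though the peptide is a good substrate. Because the extra hydrolysis requires peptide, her blank cannot capture it.

**2. What is her best provisional estimate?**

Only about 40% of the nicotinamide represents deacylation, so product is roughly 0.4 × (64 − 4) = 24 µM. Dividing by 30 minutes and 2 µM enzyme gives 0.4 min⁻¹. Assuming 1:1 would inflate both answers about 2.5-fold.

**3. How can she obtain a reportable value?**

The 0.4 factor rests on little evidence and may vary with sequence or conditions, so she should measure her own. She quenches starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid and quantifies both peptide forms by LC-MS against standards. Her factor is f = product formed / blank-corrected nicotinamide over that interval. Substrate loss should match product gain, and an acetyl control should give f near 1.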